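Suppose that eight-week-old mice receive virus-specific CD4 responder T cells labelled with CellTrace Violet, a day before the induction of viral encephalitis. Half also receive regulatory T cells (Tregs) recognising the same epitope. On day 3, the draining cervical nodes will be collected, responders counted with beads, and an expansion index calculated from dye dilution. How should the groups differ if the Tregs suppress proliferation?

The design uses the stock present at one moment to estimate how fast something is made. Any stock, however, is a balance between additions and losses. Bacteria strongly expressing certain flavin-based fluorescent reporters in minimal medium illustrate this: they grow dimmer under a steady promoter, partly through reporter breakdown, and the gene seems to be switching off.

In the node, division adds responders and emigration subtracts them. Control nodes lose their divided cells, and so understate proliferation as the fading reporter understates expression. Antigen-specific Tregs appear to delay this loss. On day 3, the Treg group can consequently have more responders and greater dye dilution, suggesting that Tregs promote growth. The expansion index offers no protection, since it omits departed cells too.

Because Tregs seem to affect both division and exit, suppression must be judged over time and across organs. Harvest at least three to five mice per group on each of days 3, 4 and 5, recording absolute counts and dye profiles in node, spleen and brain. Node counts may change rank more than once as control nodes empty. Look for reduced dilution with Tregs on days 4 and 5, together with consistently fewer responders in spleen and brain.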